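A bright ring around the nucleus suggests that a fluorescent lamin has assembled into its meshwork. However, a lipid anchor can keep a poorly assembling mutant in the same place, concealing the fault until the anchor is also removed.

Similarly, mouse nerves need two ion channels to release the peptide CGRP in 10 mM lidocaine. At 30 mM, another mechanism releases it from nerves lacking both. Each readout stays positive because something else covers for the broken part.

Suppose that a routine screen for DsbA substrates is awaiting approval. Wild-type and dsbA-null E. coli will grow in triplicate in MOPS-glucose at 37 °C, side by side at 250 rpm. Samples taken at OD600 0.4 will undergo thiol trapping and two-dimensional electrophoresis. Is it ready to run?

Like the ring or the released peptide, a disulfide can arise in two ways. Shaking lets some form without DsbA, probably by air oxidation, so real substrates may be scored as negatives. Identical aeration does not prevent this underestimate. Amend the plan first:

1. Keep the aerated pair, and also inoculate both strains thinly into 15 mL screw-cap tubes, completely filled and sealed.
2. Monitor spare tubes, harvesting at OD600 0.4 or before growth flattens.
3. On opening, immediately mix 1.8 mL with 200 µL of ice-cold 100% (w/v) TCA.
4. Compare strains within each oxygen condition, checking that mutant OmpA loses much more label in tubes than in flasks.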